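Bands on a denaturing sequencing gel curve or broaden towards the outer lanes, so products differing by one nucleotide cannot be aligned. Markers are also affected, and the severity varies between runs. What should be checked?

Check for uneven gel temperature first. The centre usually runs hotter and faster than the edges, producing a smile, and the affected markers point towards the gel or apparatus.

Measure the plate temperature at the centre and both edges during a run, and load the same marker in the same buffer across the gel. A smooth, symmetrical curve suggests heat, while one-sided or irregular distortion suggests leaks or casting faults.

- If the centre is hotter, reduce the power by about a quarter. Pre-run for 30 to 45 minutes and use constant power to hold roughly 45 to 50 °C. An aluminium backing plate in even contact with the glass spreads the heat, and shielding the rig from draughts improves consistency.

- If the outer lanes flare or slant, look for buffer or current leaking around the spacers and gasket. Mark the upper buffer level to see whether it falls. With the power disconnected, reseat the seals and check that the electrode wires are straight and submerged.

- If the distortion changes with each casting, check gel thickness and polymerisation. Use matching spacers and comb, clamp evenly over the spacers, use fresh APS and allow at least an hour to set. Overtightening can bow the plates.

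- If bands are mainly broad, flush urea from the wells immediately before loading and use small, equal volumes with similar salt content. Fill empty neighbouring wells with loading buffer, and make the gel and running buffer from the same unprecipitated TBE stock.

For the next run, leave the outer two or three lanes free of samples and put critical comparisons side by side, with a marker every four to six lanes. If some curvature remains, add a labelled reference oligo of a distinct length to each sample for alignment. Persistent distortion on the same side is a good reason to borrow another set of plates or another tank.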